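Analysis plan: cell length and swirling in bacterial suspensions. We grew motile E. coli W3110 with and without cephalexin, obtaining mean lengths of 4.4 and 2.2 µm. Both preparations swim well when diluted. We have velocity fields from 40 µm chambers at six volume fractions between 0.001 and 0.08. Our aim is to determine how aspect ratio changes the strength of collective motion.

Cephalexin elongation can strongly increase clumping through the adhesin Antigen 43, even in cells that swim well alone, so these fields may reflect stickiness as well as shape. We will first inspect both preparations microscopically at 0.08 after the longest recording time. If clumps appear and deleting flu removes them, we will record both lengths again in Δflu. The untreated mutant must match its parent in collective motion and chemotaxis, and the elongated mutant must swim normally and stay dispersed. Only dispersed suspensions at equal volume fraction will be compared, without assuming that longer cells swirl more.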